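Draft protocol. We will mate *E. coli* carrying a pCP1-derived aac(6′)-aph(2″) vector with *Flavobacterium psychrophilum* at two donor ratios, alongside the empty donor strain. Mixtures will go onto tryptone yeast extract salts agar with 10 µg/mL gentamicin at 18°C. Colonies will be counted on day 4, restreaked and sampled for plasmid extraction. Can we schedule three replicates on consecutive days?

Comments. The schedule relies on colonies standing for transfer events, which fails wherever unchanged cells also grow under selection. In this species, tetracycline can let hundreds of plasmid-free recipients form colonies by days 6–7, for unknown reasons, so those counts are no evidence of transfer.

Your marker, however, is selected with gentamicin. Under these conditions, transconjugants appear in about 3–4 days while a plasmid-free mating stays blank. Go ahead as drafted.

1. Start each replicate from independent cultures.
2. Count each on its own fourth day.
3. Multiply colonies by the fraction confirmed, then divide by the viable recipients plated.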